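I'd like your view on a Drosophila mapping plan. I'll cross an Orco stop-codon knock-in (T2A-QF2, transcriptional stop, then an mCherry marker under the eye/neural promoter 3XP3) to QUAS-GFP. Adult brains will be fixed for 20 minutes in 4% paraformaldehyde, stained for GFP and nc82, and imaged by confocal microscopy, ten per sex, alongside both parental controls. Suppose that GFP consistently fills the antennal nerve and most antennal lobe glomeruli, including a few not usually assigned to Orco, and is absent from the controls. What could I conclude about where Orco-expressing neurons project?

If this map turned out wrong despite clean parents, I would look first at the retained 3XP3 cassette. It could alter QF2 expression, and neither control would show that, because one lacks the reporter and the other lacks the driver.

However, the marker lies beyond a transcriptional stop, and QF2 is translated from the Orco message through T2A. To create false glomeruli, the cassette would have to activate that message in particular additional sensory neuron classes. Misexpression driven by 3XP3 would more likely appear in the visual system or glia, so your pattern makes this unlikely. Bleed-through from mCherry would also appear in the driver parent.

The other limit is that QF2 amplifies weak expression and GFP persists, so brightness says little about current Orco protein levels. That affects claims about function much more than the anatomy.

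You can reasonably conclude that Orco-expressing neurons project through the antennal nerve to most antennal lobe glomeruli, probably including the few unexpected ones, which suggests broader expression than the usual assignments. Some labelled glomeruli will receive their input from the maxillary palps. Identify the extra glomeruli against nc82, and use antennal Orco staining if you want to claim that their neurons contain the protein.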